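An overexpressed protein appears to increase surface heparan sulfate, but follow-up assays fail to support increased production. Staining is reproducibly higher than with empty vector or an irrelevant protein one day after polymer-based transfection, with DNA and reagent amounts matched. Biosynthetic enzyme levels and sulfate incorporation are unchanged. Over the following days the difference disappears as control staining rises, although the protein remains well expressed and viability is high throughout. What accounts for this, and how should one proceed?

Most likely the transfection lowers heparan sulfate in your controls, and your protein limits that loss. Cationic polymer complexes bind surface proteoglycans and drive their internalisation, and bound polymer may also block the antibody. Matching DNA and reagent doesn't reveal this, since every sample is exposed. Recovery explains why the controls catch up while expression persists and synthesis stays unchanged.

Test this by staining untreated, vector, irrelevant protein and test cells before transfection and at about 6, 24, 48 and 96 hours. Match confluence, lift with EDTA and plot median fluorescence relative to untreated cells. I'd expect the controls to dip and recover, with the test cells dipping less or recovering sooner. If test cells clearly exceed the untreated level, look at slower basal turnover or greater epitope exposure.

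Then express the protein without recent polymer exposure, ideally in an inducible stable line, or more quickly with Lipofectamine or electroporation. Confirm similar expression, and check that vector cells stain like untreated cells, since cationic lipids can also bind proteoglycans. If the protein now leaves staining unchanged, challenge those cells with polymer complexes carrying empty vector. A difference that reappears would show protection or faster recovery directly. Should the mechanism matter, imaging proteoglycan uptake and measuring ectodomains in the medium will help separate internalisation from shedding.

For now, describe this as a transient difference after polymer transfection, and make steady-state measurements once controls have returned to baseline. More biosynthesis assays are unlikely to help.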